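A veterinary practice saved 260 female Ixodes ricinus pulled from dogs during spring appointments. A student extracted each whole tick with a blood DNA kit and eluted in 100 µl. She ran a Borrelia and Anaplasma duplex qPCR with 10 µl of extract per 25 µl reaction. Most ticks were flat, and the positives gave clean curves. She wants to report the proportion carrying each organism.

**1. Can she trust the negatives?**

Not yet. Extracts of host-collected ticks, even flat, kit-purified ones, can inhibit qPCR. Affected reactions fail completely, sometimes for only one target, while others look normal.

**2. What should she change?**

She should retest negatives in duplicate at 2 µl per 25 µl before calculating prevalence.

**3. How can she confirm that volume?**

Laboratories' findings differ, so she should spike both targets into reactions from 40–50 negative extracts covering all feeding stages. She counts failures per target and lowers the volume until none occur.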